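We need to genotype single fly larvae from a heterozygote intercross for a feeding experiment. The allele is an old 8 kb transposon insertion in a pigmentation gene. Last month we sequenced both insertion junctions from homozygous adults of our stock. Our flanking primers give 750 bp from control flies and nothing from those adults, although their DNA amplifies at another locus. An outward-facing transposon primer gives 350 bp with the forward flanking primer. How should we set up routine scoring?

Put all three primers in one reaction and score the larvae by their bands. Your design suits this allele.

Such assays fail when the insertion is known only from a record and the stock does not match it. In ebony e^1, for instance, homozygotes can give a wild-type-sized product across the annotated exon 2 site, which makes e^11 and its roughly 500 bp deletion a better choice. Reports on that problem are mixed, so each stock needs its own check. You have already done yours: you sequenced the junctions in your own flies, and homozygotes lack the flanking product. There is no reason to change alleles.

1. Give each larva an identifier that links it to its feeding measurement, and extract its DNA in a separate tube.
2. Set up the reaction with both flanking primers and the transposon primer. Choose an extension time sufficient for 750 bp. The product spanning the whole insertion will be too long to amplify under these conditions.
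3. Include a wild type, a known heterozygote, a homozygous mutant and a blank in each run. Extract the controls in the same way as the samples.
4. Separate the products on a 1.5% agarose gel beside a size ladder.
5. Read the controls first. The heterozygote must show both bands, because the shorter product can dominate. If the upper band is faint, reduce the transposon primer or run the two primer pairs separately.
6. Call 750 bp alone wild type, 350 bp alone homozygous mutant, and both bands heterozygous. Repeat any empty lane before assigning a genotype.
7. Check that the totals approach 1:2:1, allowing for sampling variation and any effect of the mutation on survival.

Once the controls read correctly, match the genotypes to the feeding records and compare the groups as planned.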